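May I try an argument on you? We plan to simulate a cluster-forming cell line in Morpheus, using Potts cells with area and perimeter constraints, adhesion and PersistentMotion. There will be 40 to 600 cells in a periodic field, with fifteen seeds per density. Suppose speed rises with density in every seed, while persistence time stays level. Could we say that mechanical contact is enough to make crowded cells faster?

That claim assumes your simulated bodies meet as solid things do. When solidity is only implied by rules about overall size, a forced object may satisfy those rules while going straight through an obstruction. The output then reflects how the object was encoded, however reproducible it is.

Your constraints total up each cell's area and perimeter without asking whether its pixels adjoin. Propelled cells can thus fragment and interpenetrate, inflating speed in the fullest fields. You might attribute to contact an effect that comes from escaping it. The pattern you describe, more speed without more persistence, fits that artefact, although it doesn't prove it. With PersistentMotion, keeping cells connected can turn the upward curve downward, and loss of fragmentation is the probable explanation.

Before making the claim, watch the 600-cell runs with each cell in a distinct colour. Count components per label, allowing for the periodic boundary, and plot the proportion of split cells against density. Then add ConnectivityConstraint alone and redo the whole series. Check that it hasn't crippled isolated cells, recalibrate if it has, and try a reasonable range of propulsion strengths and contact energies.

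Should the speed-up leave with the fragments, report it as an artefact. Should it persist in intact cells, you can call the model's ingredients sufficient and start removing them in turn to identify the cause.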